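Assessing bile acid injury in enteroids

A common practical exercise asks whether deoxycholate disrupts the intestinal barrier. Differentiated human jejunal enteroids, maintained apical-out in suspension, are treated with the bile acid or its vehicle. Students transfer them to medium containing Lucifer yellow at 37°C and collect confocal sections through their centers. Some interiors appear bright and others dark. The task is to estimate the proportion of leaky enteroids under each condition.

The interpretation depends on which way the epithelium faces. In differentiated basal-out enteroids, apical efflux, probably through BCRP, can carry Lucifer yellow into the closed lumen. Healthy structures then become bright and must be assessed by retention. The enteroids in this exercise are apical-out, so their pumps return dye to the bath. Ordinary exclusion scoring applies, and a bright interior indicates leakage.

1. Verify orientation in a sample of the preparation by actin or ZO-1 staining. The brush border should lie on the outer surface. Record small, round, thin-walled structures separately, since their barriers may be immature.

2. Place treated and vehicle enteroids in calcium-containing medium with 100 µM Lucifer yellow at 37°C. Leave the dye in the bath throughout.

3. Select about 40 enteroids per condition and image them repeatedly over 90 minutes. Keep acquisition settings constant and avoid saturating the detector.

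4. Measure a region within each central cavity and another in the neighboring bath at the same depth. Calculate R as interior intensity divided by bath intensity. An intact enteroid maintains a low R, whereas a leaky one rises toward one.

5. Add EDTA in excess of the medium's divalent cations and image again after 30 minutes. Previously dark interiors should fill, demonstrating that the assay detects opened junctions.

6. Choose a cutoff that separates vehicle enteroids before EDTA from those after EDTA. Apply it to every condition at the same time point, using the images collected before chelation.

7. Divide the number above the cutoff by the number scored, and compare this fraction across independent preparations.

Experience with this dye differs among laboratories, so confirm that the vehicle controls remain dark and fill with EDTA in the cultures at hand. Once those controls pass, a larger bright fraction after deoxycholate is evidence of barrier damage.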